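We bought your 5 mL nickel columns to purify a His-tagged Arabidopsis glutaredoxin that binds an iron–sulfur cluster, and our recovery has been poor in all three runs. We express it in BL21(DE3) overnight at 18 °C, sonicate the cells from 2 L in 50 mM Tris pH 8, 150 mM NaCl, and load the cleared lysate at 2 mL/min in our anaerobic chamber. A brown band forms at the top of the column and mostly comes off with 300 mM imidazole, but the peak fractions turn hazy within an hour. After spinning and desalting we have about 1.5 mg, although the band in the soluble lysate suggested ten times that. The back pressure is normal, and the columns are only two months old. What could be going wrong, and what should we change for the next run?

Your protein is precipitating after elution, most likely because it is losing its cluster. Glutaredoxin clusters normally need glutathione as a ligand, and washing removes it. High protein and imidazole concentrations are the next suspects, followed by leached nickel.

For the next run:

- Add 2 to 5 mM fresh reduced glutathione, 300 mM NaCl (total) and 10% glycerol to every buffer, then recheck the pH and degas.
- Run a blank elution first to remove loose nickel.
- Collect into two volumes of cold, imidazole-free buffer and desalt immediately.

To identify the cause, desalt two small portions with and without glutathione. Fading or haze only without it indicates cluster loss. If both stay clear and brown, blame the elution conditions.

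Should recovery remain low, check the flow-through on a gel, then try a cleavable MBP fusion. You could also purify half a batch in air, which suits some iron-sulfur proteins but alters the cluster in others. Compare UV-visible spectra and stay anaerobic if they differ. If only air works, confirm the cluster type independently, for example by whole-cell Mössbauer.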